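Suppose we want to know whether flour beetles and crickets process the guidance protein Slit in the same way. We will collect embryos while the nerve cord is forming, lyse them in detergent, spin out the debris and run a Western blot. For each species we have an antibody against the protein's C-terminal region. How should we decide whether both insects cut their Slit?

Before you collect anything, get an N-terminal antibody for each species too. The reason comes from Drosophila. In some fly embryo extracts, full-length Slit and the N-terminal fragment are easy to see, yet the C-terminal fragment seldom appears. A C-terminal blot alone would miss real cleavage. Labs disagree here: some see that fragment occasionally near 40 kDa, and others readily near 80. You will have to find out how your beetle and cricket extracts behave.

So probe each lysate for both ends. Inspect the 40 and 80 kDa regions, keeping the whole membrane because your insects' sizes may differ. An N-terminal fragment tells you that cutting occurred, though it cannot tell you what proportion was cut. In flies, you would confirm an 80 kDa band by its near disappearance in amontillado mutants. Here, slit RNAi can at least test whether a band comes from Slit. If you see neither fragment, test detection with a positive control.

What if only the N-terminal piece appears? Blot a hot-SDS extract of the pellet, along with medium from dissociated embryos. Any concentrator needs a cutoff well below 40 kDa. If either fraction holds the fragment, collect it routinely.

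If both are blank, the fly collagenase recipe is worth adapting. Dissociate about 75 embryos in 500 µL of M3 medium with six loose-pestle Dounce strokes. Pellet the cells, wash in PBS, and treat them in 20 µL of PBS with 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature. Spin at 4,000 × g for seven minutes and blot the supernatant beside a no-enzyme sample. Also incubate soluble full-length Slit with and without enzyme, and distrust any band that the enzyme creates there.

For our comparison, then, we will score a species as cleaving Slit whenever its N-terminal fragment is present, and list an unseen C-terminal fragment as undetected.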